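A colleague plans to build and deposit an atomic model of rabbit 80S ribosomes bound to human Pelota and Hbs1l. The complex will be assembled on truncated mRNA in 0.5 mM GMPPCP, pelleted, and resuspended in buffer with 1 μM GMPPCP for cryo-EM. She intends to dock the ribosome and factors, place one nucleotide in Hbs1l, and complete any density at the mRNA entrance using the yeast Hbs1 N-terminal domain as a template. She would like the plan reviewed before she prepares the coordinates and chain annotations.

Maps of this complex can show density resembling GMPPCP at the small-subunit latch, between h18, h34 and uS3, even after resuspension at a nominal 1 μM. The evidence is anecdotal, but it concerns the very preparation she proposes. Her last step could therefore put Hbs1l residues into a small molecule's density, and anyone using the coordinates would inherit a false contact. In maps of these mammalian complexes, the yeast contact is absent and the Hbs1l N-terminal extension is invisible, although the other domains are well resolved.

The docking can go ahead, but she should handle the entrance as follows.

First, she should build Pelota's β3′-β4′ loop, which enters the channel. If the remaining density joins a modeled chain or has the shape of a protein fold, homology is still a sound guide.

Second, and most important, she should list each reagent at the highest concentration it reaches. GMPPCP goes down as 0.5 mM, 500 times the final figure. She should try fitting it to any compact latch density before bringing in the yeast domain.

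Third, if vacant-channel maps made with and without GMPPCP are available, she should compare them at matched resolution. They must contain the same bound factors, or missing density might just be missing protein. This matters because a co-purified nucleotide could fit equally well. Density that fades without the reagent supports keeping the assignment. Persistent density or a poor fit calls for other candidates, such as an RNA fragment or short peptide, or for leaving the site unmodeled.

A new dataset with the nucleotide omitted or replaced is warranted only if her conclusions depend on the site, and omission could lose the trapped Hbs1l complex.

With those changes, the plan should proceed. If GMPPCP fits, she should annotate it as a probable reconstitution artifact, state the assembly concentration, and attach no mechanism to it.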